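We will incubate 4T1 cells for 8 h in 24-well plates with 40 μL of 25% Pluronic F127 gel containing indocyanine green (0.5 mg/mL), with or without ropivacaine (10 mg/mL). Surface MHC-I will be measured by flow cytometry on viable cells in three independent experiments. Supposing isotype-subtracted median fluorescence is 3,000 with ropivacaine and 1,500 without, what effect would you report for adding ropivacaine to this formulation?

I would report that adding ropivacaine to the gel doubled the surface MHC-I signal on viable 4T1 cells at 8 h, from 1,500 to 3,000 in isotype-subtracted median fluorescence.

The comparison supports this because both groups receive the same Pluronic F127 and indocyanine green for the same time, leaving ropivacaine as the added ingredient. Gating on viable cells removes the sticky staining of dead ones, and isotype subtraction accounts for background in each condition.

One might wonder whether indocyanine green itself disturbs autophagy, which can influence how much MHC-I is degraded. However, each well receives the same 20 μg of dye, so any effect it has alone is already included in the 1,500 baseline and cannot produce the difference. There is also no laser step to heat the cells. Even if the dye made cells more responsive to ropivacaine, the doubling would still be the effect of adding ropivacaine to this formulation, which is the question being asked. A dye-free group is not needed to answer it.

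For the write-up, calculate the ratio within each of the three independent experiments, show all three, and give their geometric mean with a confidence interval. Suitable wording would be: “Adding ropivacaine (10 mg/mL in the gel, 400 μg per well) to indocyanine green-loaded F127 increased surface MHC-I staining on viable 4T1 cells approximately twofold after 8 h.”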